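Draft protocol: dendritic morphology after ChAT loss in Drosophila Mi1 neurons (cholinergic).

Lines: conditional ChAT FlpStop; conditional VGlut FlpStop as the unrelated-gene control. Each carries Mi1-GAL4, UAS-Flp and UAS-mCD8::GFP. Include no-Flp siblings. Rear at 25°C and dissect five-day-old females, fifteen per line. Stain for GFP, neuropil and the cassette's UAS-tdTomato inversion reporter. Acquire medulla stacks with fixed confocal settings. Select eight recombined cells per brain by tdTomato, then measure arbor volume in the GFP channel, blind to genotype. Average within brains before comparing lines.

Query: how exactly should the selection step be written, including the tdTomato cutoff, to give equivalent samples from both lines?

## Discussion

What must happen before a cell turns red? Flp must invert the cassette, and GAL4 must then drive tdTomato from inside the targeted gene. Is that step equivalent between lines? The driver is shared, but the reporter sits in two different places. ChAT is active in Mi1. VGlut should be off in these cholinergic cells, and its chromatin may be repressive.

Could that silence a UAS reporter? I think it is a real risk. Inverted VGlut cells could be dim or dark, and closed chromatin might also reduce inversion itself. Which cells would then pass a cutoff? I would expect most ChAT cells, but only a subset of controls, perhaps those with the strongest GAL4. Those cells would also have brighter GFP, which can inflate measured volume. That could mimic shrinkage after ChAT loss.

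Do fixed settings or blinding help? Neither restores cells already excluded. Would separate cutoffs work? They cannot distinguish a silent reporter from an uninverted cassette. The no-Flp siblings only define background, and they cannot be sampled by redness at all.

What can I select on instead? GFP is independent of the cassette's location. Sustained Flp expression should also invert it in many Mi1 cells, though that needs checking.

So I would use no tdTomato cutoff. I am confident that equivalence cannot be assumed, though less sure how severe silencing will be. I would write: "With tdTomato hidden and genotype coded, select eight GFP-positive Mi1 cells at predefined, randomly sampled medulla positions. Apply identical segmentation criteria to all groups, including no-Flp siblings. Record tdTomato afterwards, without excluding cells by it."

Before the main experiment, measure the inverted fraction in sorted GFP-positive cells from each line by orientation-specific quantitative PCR. If inversion is incomplete, report the result as a population average that probably understates the effect.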